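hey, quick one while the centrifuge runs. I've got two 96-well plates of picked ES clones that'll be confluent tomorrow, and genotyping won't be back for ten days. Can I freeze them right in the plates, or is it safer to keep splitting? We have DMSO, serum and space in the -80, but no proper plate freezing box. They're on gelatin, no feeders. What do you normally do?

Freeze them in the plates, since ten days of splitting invites differentiation and mix-ups. Feed a few hours beforehand, wash with PBS, add 30 microlitres of trypsin for five minutes, then disperse in 70 of medium. Move half to a fresh gelatin plate to grow for DNA or backup. To the remaining 50, add 50 of cold 20% DMSO in serum and mix.

Seal with tape, wrap in paper towels and put them in a polystyrene box at the back of the -80. That cools slowly enough, and they'll keep for a couple of months. Label the bases as well as the lids.

Thaw quickly at 37 degrees, transfer positives into 24-well plates with 2 ml of medium, and change it once they've attached.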